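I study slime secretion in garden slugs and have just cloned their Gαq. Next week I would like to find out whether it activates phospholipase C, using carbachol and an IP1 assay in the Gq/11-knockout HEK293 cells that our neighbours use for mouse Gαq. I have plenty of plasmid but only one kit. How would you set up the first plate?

Cotransfect your Gαq with both RIC-8A and M3 receptor from the outset, using 3, 2 and 0.6 µg respectively, plus 2.4 µg vector, per 10 cm dish. Where mouse Gαq responds unaided, a nematode version can stay silent with either the chaperone or extra receptor alone, yet work with both. Trying them separately could make you abandon each.

Slugs may differ, and reports from other labs are mixed. Check on that plate by comparing both, each and neither, with matched controls lacking Gαq, and look for IP1 rising with carbachol dose.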